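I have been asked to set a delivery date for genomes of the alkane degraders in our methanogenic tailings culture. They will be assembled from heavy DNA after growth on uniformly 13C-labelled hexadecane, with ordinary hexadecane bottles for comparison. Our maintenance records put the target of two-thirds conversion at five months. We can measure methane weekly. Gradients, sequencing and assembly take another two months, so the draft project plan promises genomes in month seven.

Those five months describe unlabelled substrate. Fully labelled hexadecane can take many weeks longer, despite carbon's small kinetic isotope effect, and harvesting early could leave me too little heavy DNA to assemble. I will allow ten months for incubation and promise genomes by month twelve.

Each week I will divide blank-corrected methane by 12.25 times the moles of hexadecane added. I will freeze each treatment when it reaches two-thirds, so that I compare equivalent growth stages. Reports of the delay are few, so my labelled curve will decide whether sequencing can move forward.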